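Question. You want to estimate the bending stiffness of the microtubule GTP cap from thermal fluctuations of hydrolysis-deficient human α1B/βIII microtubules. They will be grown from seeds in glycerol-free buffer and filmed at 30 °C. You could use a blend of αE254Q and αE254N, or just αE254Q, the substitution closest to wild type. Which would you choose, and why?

Model answer. Stiffness belongs to the whole polymer, whereas the mildness of a substitution is judged on one subunit. When every subunit carries the same slight distortion, the assembly probably magnifies it, and unlike neighbours may break up the repetition.

Here, pure αE254Q grows too fast, curves, and often has 12 protofilaments. Its lattice also expands only half as much as the best mimic's. Since stiffness depends strongly on tube width, and built-in curvature can be mistaken for flexibility, the cap could appear too floppy.

I would therefore choose the blend, because the smallest substitution is not a faithful mimic alone. I would start with 2 µM Q, 8 µM N and 1 mM GTP, then titrate Q from 5% to 30% for straight growth at wild-type speed. Before measuring stiffness, I would confirm two properties I had not tuned: wild-type-like nucleation and predominantly 13 protofilaments.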